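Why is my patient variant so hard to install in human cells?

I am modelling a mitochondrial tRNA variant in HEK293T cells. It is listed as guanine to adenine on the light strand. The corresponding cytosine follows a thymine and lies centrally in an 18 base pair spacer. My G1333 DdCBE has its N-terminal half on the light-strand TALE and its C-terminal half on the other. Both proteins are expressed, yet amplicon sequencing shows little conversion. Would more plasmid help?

Low conversion despite good expression can arise when the reassembled deaminase favours the other strand, probably because of how it faces the helix. Adding plasmid leaves that geometry unchanged and risks more off-target editing.

A guanine on the light strand means your cytosine is on the heavy strand. Put G1333-C on the TALE recognizing the strand opposite the cytosine, which is your light-strand TALE. Put G1333-N on the heavy-strand TALE. In other words, exchange your halves.

Support for this default comes from one mouse cell line, so verify it in your human cells. Transfect the old and new pairs in parallel, sort, and sequence after a week. Do not assume it extends to the G1397 split or to targets at a spacer's edge.

Once editing works, sequence the whole mitochondrial genome and compare mean non-target cytosine-to-thymine frequency with that of untreated cells. If it is raised, reduce expression by joining the monomers with T2A, inserting a hammerhead ribozyme between the stop codon and polyadenylation signal, or both. Aim for about background, and confirm that enough of your variant still appears.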